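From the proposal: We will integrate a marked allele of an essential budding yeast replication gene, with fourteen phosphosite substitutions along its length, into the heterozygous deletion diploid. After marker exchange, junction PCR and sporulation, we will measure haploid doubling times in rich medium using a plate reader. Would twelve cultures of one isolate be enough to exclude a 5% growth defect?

Reviewer's comment: Every replicate descends from one construction, checked only at its edges and made beside an unaltered copy of the same sequence. Interior changes can disappear in that setting, probably through repair or recombination with that copy, and replication simply repeats the error.

Your diploid's wild-type chromosome is such a copy. Twelve cultures could give a very precise, normal doubling time for a strain that has regained the sites that matter.

Correct marker exchange and PCR do not establish that all fourteen substitutions went in. Before fixing the replicate number, sequence the whole gene from haploids of several independent transformants. Then divide your cultures among the complete isolates, and use their variance to size the experiment. Treat any reverted site as untested. If losses recur, carry the full allele on a centromeric plasmid in the deletion haploid, verify it again, and use the wild-type gene on that vector as your control.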